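A total can hide a large change in one component if the others stay put or move against it.

Geneticists seeking sex-chromosome markers compare the abundance of DNA repeats in females and males. A repeat concentrated on one sex chromosome can appear unbiased when most of its copies lie on ordinary chromosomes.

Microbiologists judge antibiotic response from the Raman spectra of single bacteria. Near the inhibitory dose, spectral peaks can grow in some cells and shrink in others, so that a susceptible population seems, on average, untouched.

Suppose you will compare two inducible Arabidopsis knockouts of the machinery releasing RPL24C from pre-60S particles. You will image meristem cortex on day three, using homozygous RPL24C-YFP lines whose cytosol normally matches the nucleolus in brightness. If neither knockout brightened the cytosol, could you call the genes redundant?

Start by splitting the measurement into its contributors.

| Total | Wanted | Obscured by |
|---|---|---|
| Repeat abundance | Sex-linked copies | Copies elsewhere |
| Mean spectrum | Each cell's shift | Opposite shifts |
| Cytosolic YFP | Bound RPL24C | Free RPL24C |

Both genes could therefore be required without any brightening. What the table cannot predict is that blocking release actually reduces cytosolic RPL24C-YFP in Arabidopsis, reversing the yeast and human pattern for unknown reasons.

Retest each knockout with YFP-NOG1-1, a normally nucleolar factor believed to exit after RPL24C. Score increased cytosolic intensity, with background subtracted and settings unchanged, and verify RPL24C retention by proteomics of cytosolic 60S fractions.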